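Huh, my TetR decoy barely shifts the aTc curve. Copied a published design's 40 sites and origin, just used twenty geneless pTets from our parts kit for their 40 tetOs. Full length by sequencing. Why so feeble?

My best bet is the swap from operators to promoters. The usual pTet has two tetOs, so your count of 40 should be right, but operators inside promoters soak up TetR less effectively than bare, spaced ones. The likely reason is that pTet fires even without a gene, so RNA polymerase interferes with TetR binding, though spacing may matter too. The fix is an array of bare operators.

Next, your strain may make much more TetR than theirs, so even a good decoy removes only a small fraction. Compare your tetR promoter, RBS and copy number with the published design's, and weaken the RBS if yours is higher. Without a terminator, transcription running into the origin can lower copy number or destabilise the plasmid, leaving far fewer sites per cell. The array could also be shrinking in the assay strain, if you only sequenced the cloning prep. Fresh transformants of a recA-deficient host help there.

To separate these, grow the sensor with the decoy and with the empty backbone, with and without aTc. Miniprep equal amounts of cells and run a digest that releases the array, using the reporter plasmid, if you have one, as an internal reference. A faint decoy backbone or slower growth, especially with aTc, points to readthrough. A short or laddered insert means deletions. An intact array at normal abundance leaves promoter context or excess TetR. Check in your existing reads that the kit part really has two operators, too.

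I would request the authors' plasmid now, since it is both your best control and the likely fix. If it also barely shifts your curve, lower TetR or move the array to a compatible higher-copy origin. If you have to build it, use 40 bare tetOs with no -35 or -10 boxes, varied 10 to 30 bp spacers to reduce recombination, and a downstream terminator. Strong terminators flanking your current array will stop readthrough, but won't make its sites bind better.

Compare half-maximal doses against the empty backbone using twofold aTc steps, because tenfold steps can hide a useful shift. Extend the series downward for the bare array, and expect more leak and lower fold induction along with the shift.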